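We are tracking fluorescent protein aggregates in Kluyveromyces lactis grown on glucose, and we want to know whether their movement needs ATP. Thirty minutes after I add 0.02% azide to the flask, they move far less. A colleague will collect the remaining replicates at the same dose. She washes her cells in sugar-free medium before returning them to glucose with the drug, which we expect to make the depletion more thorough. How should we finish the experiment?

Treat her samples as a separate condition. In Saccharomyces cerevisiae, washing first weakens azide's effect on mobility, roughly by half. Direct addition acidifies the cytosol more, which may be the reason. This may not carry over to your yeast or to aggregates, so test it.

Split one log-phase culture. Dose one portion directly. Wash another five times in sugar-free medium, with spins of one to two minutes, and resuspend it in 2% glucose medium with 0.02% azide. Include untreated, starved and washed-then-refed portions, all at the same medium pH.

After 30 minutes, image every 0.5 seconds for a minute. Take K as the slope of the ensemble mean square displacement over ten lags, and calculate 1 − K(treated)/K(untreated). Measure ATP by luciferase, pH with calibrated pHluorin, and cell volume, and compare conditions by those readouts.

Finally, titrate potassium sorbate to the measured cytosolic pH and NaCl to the measured shrinkage, checking that ATP stays high. If either reproduces the slowing, you do not need ATP loss to explain it. Keep one delivery protocol thereafter.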